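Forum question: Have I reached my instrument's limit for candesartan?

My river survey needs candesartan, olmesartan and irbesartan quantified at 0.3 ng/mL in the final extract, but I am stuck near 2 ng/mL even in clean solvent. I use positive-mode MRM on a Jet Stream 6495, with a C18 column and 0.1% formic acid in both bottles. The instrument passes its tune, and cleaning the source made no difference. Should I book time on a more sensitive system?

Best answer: Sartan peak areas depend heavily on the eluent additive, and on Jet Stream most can be roughly ten times larger with 1 mM ammonium fluoride than with 0.1% formic acid. You still monitor [M+H]+. Experience with phenoxy herbicides or perfluorinated acids would mislead you here, since their negative-ion signals change only by around a third.

You need about sevenfold, so your present instrument may well be enough. Acquire several 2 µL injections of a 5–10 ng/mL mixture under your current conditions. Rinse the acid out thoroughly, change to fluoride and repeat, checking both polarities and using broad time windows to catch shifted peaks. Avoid stronger standards, which could saturate and understate the improvement. Each compound's gain is its average area in fluoride divided by its average area in acid.

Treat tenfold as a planning figure, because it has not been widely confirmed and may not apply to all three drugs. Before booking anything, see whether each weaker transition reaches a signal-to-noise ratio of 10 at 0.3 ng/mL, including in river extract.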